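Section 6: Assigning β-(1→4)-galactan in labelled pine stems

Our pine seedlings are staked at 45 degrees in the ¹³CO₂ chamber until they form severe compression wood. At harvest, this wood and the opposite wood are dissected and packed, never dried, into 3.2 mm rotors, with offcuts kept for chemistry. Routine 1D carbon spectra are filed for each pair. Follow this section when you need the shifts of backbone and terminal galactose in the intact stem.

Read each residue from its C4 in a spin diffusion difference slice. Galactan in this tissue is relatively immobile and disordered despite never being dried, so its broad lines overlap cellulose. INADEQUATE gives only parts of the assignment with either direct or cross polarisation, and humidifying the wood is unlikely to help.

1. Record a 2D ¹³C–¹³C cross-polarisation proton-driven spin diffusion (CP-PDSD) spectrum, since cross polarisation favours rigid material. Work at 600 MHz, room temperature and 12 kHz spinning. Use a 1 ms ramped contact, a 2 s recycle delay and about 7 ms of indirect acquisition.
2. Keep the mixing time at 30 ms. Transfer then stays mostly inside one residue, whereas 400 ms brings in neighbouring polymers.
3. Record opposite wood identically, because it supplies a galactan-poor background.
4. Process both with 50 Hz exponential broadening in the direct dimension and a squared sine bell in the indirect one. Unequal processing would create false differences.
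5. Extract slices from both at 78.5 ppm and 69.5 ppm. These are the distinctive C4 shifts of 4-linked and terminal galactose, respectively.
6. At each position, calculate difference = compression slice − k × opposite slice. Begin with the k that matches cellulose C4 at 89 ppm. No single scale cancels everything, so vary k and accept only peaks with stable positions.
7. Read the shifts, checking that each difference holds a full galactose pattern. Expect backbone C1 near 105 ppm, C2, C3 and C5 within 72–76 ppm, and C6 near 62 ppm. Broad peaks are normal.
8. Confirm galactan enrichment in the offcuts by sugar analysis, immunolabelling or solution-state HSQC, so that the assignment has independent support.

Do not convert difference intensities into galactan content. Opposite wood has some galactan of its own, and its other polymers differ too.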